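Dear colleague,

Staining for cxcr4b is meant to reveal the progenitors of the habenulae, paired structures in the zebrafish brain. In early embryos, though, the two visible patches are mainly neurons of the neighbouring pineal, so a mutant without those progenitors can pass as normal.

Fly geneticists meet something similar with VGAT-Gal4, a tool for manipulating GABA-releasing neurons. In larvae it also reaches insulin-producing cells, which regulate growth, so a change in body size may be blamed on the wrong neurons. Each tool has a wider reach than its reputation. Now to your proposal.

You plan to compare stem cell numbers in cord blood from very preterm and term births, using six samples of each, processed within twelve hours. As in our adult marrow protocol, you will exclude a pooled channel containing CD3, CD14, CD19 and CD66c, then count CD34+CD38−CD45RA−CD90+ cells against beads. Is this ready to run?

Not quite, because your exclusion rule comes from a different stage of life, and cells often change their markers as development proceeds. Young stem cells might share CD66c with granulocytes, as the pineal and insulin-producing cells share their neighbours' labels. Since you exclude what is labelled, you would undercount stem cells, perhaps more in the preterm group.

For cord blood this is only a suspicion. In second-trimester liver, however, CD66c and CD33 are both broadly expressed on CD34+ cells, and neither can be presumed rare or safe to exclude. Please pilot both birth groups with the lineage antibodies in separate channels, adding CD49f. Set fluorescence-minus-one thresholds on the cord cells themselves, and work out how many phenotypic stem cells each antibody would cost you. Unless CD66c costs almost none in both groups, drop it from the pool.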